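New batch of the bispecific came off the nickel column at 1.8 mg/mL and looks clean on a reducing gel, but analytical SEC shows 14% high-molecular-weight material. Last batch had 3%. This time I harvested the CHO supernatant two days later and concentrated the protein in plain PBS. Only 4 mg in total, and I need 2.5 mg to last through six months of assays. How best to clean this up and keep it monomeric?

Run preparative SEC on a Superdex 200 Increase 10/300 or equivalent. You have about 3.4 mg of monomer, so expect 2.4 to 2.9 mg back, which is tight. Use 0.5 mL injections without concentrating further, or one load on a 16/600, and save the shoulder fractions.

Concentrating in PBS is the likeliest cause, with the later harvest second. Elute into the last batch's buffer if it differed, or try 20 mM histidine, 150 mM NaCl and 5% sucrose at pH 6, provided that's at least a unit from the pI.

Keep it below 1 mg/mL, add 0.02% polysorbate 80, and snap-freeze single-use aliquots in low-binding tubes for storage at −80°C. Check SEC and potency on one thawed aliquot. If you fall short, harvest the next batch on the earlier day.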